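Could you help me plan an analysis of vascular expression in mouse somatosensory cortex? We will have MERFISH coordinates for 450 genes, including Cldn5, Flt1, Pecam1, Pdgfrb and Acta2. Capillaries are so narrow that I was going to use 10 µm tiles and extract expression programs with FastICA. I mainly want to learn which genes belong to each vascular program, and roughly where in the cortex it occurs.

Since gene membership is your priority, begin with 40 µm tiles. In at least one mouse brain section with a comparable panel, 10 µm tiles produce many more components consisting of a lone gene. A component containing only Cldn5 could trace vessels nicely while telling you nothing about its partners. Endothelial signatures remain recoverable at 40 µm, although the tiles are much wider than capillaries.

1. Tile the section, omit tiles holding fewer than five transcripts and normalize every gene with sctransform.
2. Extract 100 FastICA components. Flip any whose most extreme weight is negative, and keep those whose kurtosis exceeds 3.
3. List the genes with absolute loading z-scores of 3 or higher, and read each list beside its map. Look for endothelial markers together, and see whether mural markers form programs of their own.
4. Set aside uninterpretable components and cluster on the remainder.

Should you later need to follow individual vessels, repeat these steps on one section at 20 and 10 µm. Accept a finer tile only if the vascular programs keep several coherent markers and the clusters stay meaningful. For gene lists and approximate locations, use 40 µm.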